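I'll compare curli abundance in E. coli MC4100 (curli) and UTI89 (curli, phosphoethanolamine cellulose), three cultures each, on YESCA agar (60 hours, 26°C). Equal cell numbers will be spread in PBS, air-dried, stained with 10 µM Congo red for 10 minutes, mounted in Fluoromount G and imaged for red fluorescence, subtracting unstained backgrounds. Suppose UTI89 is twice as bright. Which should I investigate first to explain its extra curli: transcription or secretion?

Investigate neither yet, because twice the fluorescence does not show that UTI89 has extra curli. Congo red also binds phosphoethanolamine cellulose and fluoresces when bound to it. UTI89 makes that polymer and MC4100 does not.

Could the cellulose contribute enough to explain a twofold difference? It could. Growth on YESCA at 26°C for 60 hours favours production of both materials, and cellulose is a major component of the UTI89 matrix. Its signal is added to only one strain, in exactly the direction observed. UTI89 could therefore have more curli, the same amount or even less, and still be brighter. Subtracting unstained backgrounds removes autofluorescence but leaves all dye bound to cellulose. Equal cell numbers and three cultures make the difference reproducible without identifying its source. Switching to another amyloid dye, such as FSB, would help only after checking that it does not stain this cellulose.

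First measure curli by a method that recognises the protein. Collect equal amounts of cells with their matrix, depolymerise the fibres with formic acid or hexafluoroisopropanol, and immunoblot for CsgA, using a dilution series to stay in the linear range. Include samples without depolymerisation, since assembled curli do not enter an SDS gel and the comparison separates fibres from soluble subunit. Alongside this, stain UTI89 ΔbcsA, which lacks cellulose, UTI89 ΔcsgA, which lacks curli, and the double mutant. Substantial signal in ΔcsgA that disappears in the double mutant would confirm the cellulose contribution, although the signals need not add exactly because the polymers associate.

If polymerised CsgA is similar in the two strains, there is no extra curli to explain. If it really is higher in UTI89, start with csgD and csgBA transcript levels, and turn to CsgG-dependent secretion and fibre assembly if transcription does not account for the difference.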